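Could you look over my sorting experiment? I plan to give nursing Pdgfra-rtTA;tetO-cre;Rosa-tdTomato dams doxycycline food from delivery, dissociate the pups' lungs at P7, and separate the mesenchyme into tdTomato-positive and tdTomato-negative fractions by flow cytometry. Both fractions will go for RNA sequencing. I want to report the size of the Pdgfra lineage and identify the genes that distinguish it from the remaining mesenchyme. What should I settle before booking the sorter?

Settle the dosing first, and add an injection for the pups. People working with this line's lung mesenchyme find that maternal food alone labels far fewer cells. Your sorter would put the missed lineage cells in the negative tube, shrinking the apparent lineage and blurring the expression differences.

Leave the females on regular food until they deliver. At P0, give every pup doxycycline intraperitoneally, once, at 100 mg/kg. Calculate microliters as dose in mg/kg times weight in grams, divided by concentration in mg/mL. For a 1.3 g pup and 10 mg/mL in sterile saline, that comes to 13 µL. Use a needle no thicker than 30 gauge and look for leakage. Supply the dam with food containing 625 mg doxycycline per kg from P0 to harvest.

At the sorter, stain an aliquot for PDGFRα and determine what fraction of those cells is tdTomato-positive. Bring an undosed pup of the same genotype for background.

Book the sort for P7 with injected litters, and describe the positive fraction as cells labeled during the first week.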